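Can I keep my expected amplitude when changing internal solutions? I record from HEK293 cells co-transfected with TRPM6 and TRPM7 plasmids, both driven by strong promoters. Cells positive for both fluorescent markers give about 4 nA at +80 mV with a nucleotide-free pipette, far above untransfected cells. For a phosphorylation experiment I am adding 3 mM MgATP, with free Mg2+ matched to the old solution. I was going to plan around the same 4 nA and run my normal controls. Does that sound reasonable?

Yes, about 4 nA is a reasonable planning figure for your preparation.

Expecting an unchanged amplitude goes wrong with endogenous TRPM6/TRPM7 currents. Native TRPM6 protects only partly against MgATP, and in mouse trophoblast stem cells you would expect to lose about half the current at 3 mM. Your current, however, comes from two overexpressed subunits, and overexpressed TRPM6/TRPM7 heteromers are reported to be insensitive to MgATP. The native inhibition curve does not apply to them, so there is no reason to scale down your estimate or change your recipe on its account.

You have also matched free Mg2+, which matters because it inhibits these channels in its own right.

Go ahead with 3 mM. Keep selecting cells with both markers, let the current reach its plateau, and measure at +80 mV as before. Watch series resistance, since currents of several nanoamperes can cause appreciable voltage errors. Interleave treated and control cells from each transfection, and include your positive control for phosphorylation. Your routine control recordings will confirm the baseline as you go.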